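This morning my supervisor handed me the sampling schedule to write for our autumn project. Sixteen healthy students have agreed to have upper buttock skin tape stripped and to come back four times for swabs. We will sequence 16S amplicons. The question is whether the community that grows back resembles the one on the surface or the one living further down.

My instinct is to call the fresh wound "further down", but about 15 strips leave no detectable bacterial DNA. Comparing against that would mean comparing against contaminants and understating recovery. I'll stop at 10 for the deep baseline.

The left buttock gets separate patches for 0, 5 and 10 strips, each swabbed once. The right gets four 15-strip wounds, so every visit samples an undisturbed one. Not every lab sees the same pattern, so I'll first run qPCR across these depths to confirm that 10 strips still clears our blanks.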